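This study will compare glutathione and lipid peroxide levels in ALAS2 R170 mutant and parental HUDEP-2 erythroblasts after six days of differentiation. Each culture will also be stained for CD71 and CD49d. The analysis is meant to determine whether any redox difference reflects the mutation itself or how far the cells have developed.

Redox values will not be adjusted for maturity using the markers alone. These heme-deficient mutants have lower CD71 and CD49d than parental cells, implying a later stage, but a smaller mature share on slides, so the two measures would suggest opposite adjustments. For each assayed harvest, we will count stages on May-Grünwald-Giemsa slides and report them with the flow and redox data. Because it remains unsettled which measure is biased, we will interpret each redox difference against both and identify the readout behind any claim that maturation explains it.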